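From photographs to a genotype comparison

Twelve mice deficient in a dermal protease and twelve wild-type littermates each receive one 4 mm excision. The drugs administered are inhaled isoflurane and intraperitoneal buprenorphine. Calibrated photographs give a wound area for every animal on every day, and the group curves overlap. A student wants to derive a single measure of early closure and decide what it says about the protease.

Each measured area equals the starting area multiplied by the fraction still open. Dividing out the starting size gives f(t) = A(t)/A(0). Joining daily values with straight lines makes trapezoids, so cumulative openness is

S = Σ [f(t) + f(t+1)]/2, for t = 0 to 4.

Now write a mouse's score as

S = μ + gG + bB + iGB + error,

where G is 1 for mutants, B is 1 for bupivacaine injected at the wound, and each is otherwise 0. The expected genotype difference is g + iB.

When B = 1, a drug that preferentially slows wild types can make i cancel g. Evidence for this is limited and mixed, so anyone using bupivacaine should check against saline arms.

These mice received only a general anaesthetic and a systemic analgesic. Thus B = 0, the difference reduces to g, and the ordinary comparison holds.

Calculate S per mouse and report the difference in means with a Welch confidence interval. A narrow interval around zero argues against a substantial early effect in this strain under this protocol.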